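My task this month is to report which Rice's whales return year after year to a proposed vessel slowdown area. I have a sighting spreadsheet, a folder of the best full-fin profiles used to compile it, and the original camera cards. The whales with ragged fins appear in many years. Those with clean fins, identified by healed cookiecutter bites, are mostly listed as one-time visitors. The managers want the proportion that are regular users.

Fin damage is an unlikely reason for a whale to come back. I suspect some visitors are returners we failed to recognize. The profile folder was selected for outlines, whereas bite pits can be plainer from a quartering view. I need the camera cards before I calculate anything.

From each surfacing I'll pull whatever shows usable detail, including far-off animals and flanks without fins, saving each whale's best picture per region, side, and angle. Scar quality gets two numbers added together, focus (1, 4, or 9) and contrast (1, 3, or 9). Up to 7 is at least good, 10 is fair, and anything higher is poor. Penalties for angle and hidden fins belong in another column that applies only to fin comparisons.

Then I'll compare every supposed visitor across years. Merging two records will take a second examiner's agreement and several shared marks, including an obvious one.

I can't predict how many will merge, as the evidence for angled views is descriptive. Scars can last years but might also fade, so I'll check their persistence on the ragged-finned whales before reporting the proportion that return.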